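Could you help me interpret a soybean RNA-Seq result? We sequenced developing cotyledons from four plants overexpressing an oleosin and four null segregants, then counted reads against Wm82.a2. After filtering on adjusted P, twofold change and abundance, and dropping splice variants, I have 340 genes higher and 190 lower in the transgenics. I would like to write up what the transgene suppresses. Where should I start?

First find out how many of those 190 are ribosomal DNA. Wm82.a2 lists dozens of rDNA segments as genes, so unequal rRNA carryover could push them through all your filters together. They can make up a quarter to a third of one direction, though that estimate rests on limited evidence.

Search your transcripts against nuclear and organellar rRNAs, flagging matches of about 90% identity over 100 bases. Gene descriptions can mislead. Report higher and lower totals with and without flagged models, then remove them, renormalize and retest before describing any suppression.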